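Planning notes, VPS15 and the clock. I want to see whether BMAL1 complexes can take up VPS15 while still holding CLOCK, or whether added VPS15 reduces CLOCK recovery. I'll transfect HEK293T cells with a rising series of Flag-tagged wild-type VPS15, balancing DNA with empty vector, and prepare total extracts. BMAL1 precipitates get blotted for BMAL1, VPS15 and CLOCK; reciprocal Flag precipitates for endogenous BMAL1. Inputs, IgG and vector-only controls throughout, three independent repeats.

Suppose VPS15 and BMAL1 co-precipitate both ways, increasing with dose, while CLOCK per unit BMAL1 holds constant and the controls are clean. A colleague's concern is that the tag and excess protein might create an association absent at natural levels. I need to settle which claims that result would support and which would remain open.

Your colleague's concern is worth splitting into tag and dose. Flag is small and unlikely to create a BMAL1-binding surface, although at the N-terminus it would block VPS15 myristoylation and could shift its location. Sticking to beads or antibody would have to explain both precipitation directions while sparing your controls, which is unlikely. Excess protein matters more, because it can populate a weak interaction and may outnumber partners such as VPS34. That limits what you can say about natural levels, but you are asking whether association can occur, and overexpression is a fair test of that.

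The extraction also does more than release protein. It mixes largely cytoplasmic VPS15 with nuclear BMAL1 and may leave DNA that bridges proteins. DNA bridging is not especially likely for VPS15, and a nuclease-treated aliquot would check it. Binding after lysis remains possible, so word the result as association in extracts.

The tightest limit is how much BMAL1 carries VPS15. Your precipitate includes BMAL1 from untransfected cells and any that VPS15 never reached. If, for illustration, VPS15 occupied 5% and displaced CLOCK from all of it, CLOCK recovery would fall by only about 5%, which a blot would miss. Such low occupancy is quite plausible in a co-precipitation.

The result would therefore support two claims: expressed VPS15 associates specifically and dose-dependently with endogenous BMAL1, and it does not detectably reduce overall CLOCK recovery across that range. Association at natural levels, direct binding, cellular location and clock function would remain open. A single complex holding all three would be compatible with the data but unproven. Run the experiment as planned, and also blot the Flag precipitates for CLOCK. Flag peptide elution followed by CLOCK precipitation and a BMAL1 blot would test the three-way complex, while co-precipitation from untransfected cells would answer your colleague.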